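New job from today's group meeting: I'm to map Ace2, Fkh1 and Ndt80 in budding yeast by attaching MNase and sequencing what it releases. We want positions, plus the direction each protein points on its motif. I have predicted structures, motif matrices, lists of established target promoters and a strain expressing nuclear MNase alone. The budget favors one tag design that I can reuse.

I should use a roughly 33-residue linker throughout: eight residues from the vector, then 3×FLAG and its joining residues, ahead of the enzyme. Trimming to eight is tempting, but a disordered tail would probably dominate the reach anyway, and a terminus perched away from DNA might give me no cuts at all. That explanation isn't proven, nor is 33 an optimum. Any short version gets tested next to its long counterpart.

My real choice is which end to tag. I'll inspect each structure for the terminus held nearest DNA and keep the opposite fusion in reserve. Two-sided cutting won't tell me that binding lacks direction.

The sample that counts is 30 seconds after calcium. After putting it and the MNase-only strain on the same scale and subtracting, I'll check that established targets stand above random regions. Then I'll compare left and right flanks at strand-aligned matches with p < 0.001.

If an expressed fusion is silent, I'll lengthen its linker. Late peaks lacking good motifs will need separate evidence.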